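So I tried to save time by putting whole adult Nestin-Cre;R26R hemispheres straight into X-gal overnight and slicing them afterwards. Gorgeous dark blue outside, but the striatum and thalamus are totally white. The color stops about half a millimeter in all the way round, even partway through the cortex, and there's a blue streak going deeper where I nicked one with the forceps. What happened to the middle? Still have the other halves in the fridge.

The X-gal never reached the middle. It penetrates adult brain poorly, and the blue along your forceps nick shows that deeper tissue stains when given access. For the other halves:

1. If they're in fixative, move them to PBS now, since prolonged fixation kills the enzyme.
2. Cut 50 to 100 µm vibratome sections, or sink them in 30% sucrose and cut 40 µm frozen sections.
3. Stain floating at 37°C in the dark with 1 mg/ml X-gal, 5 mM each ferricyanide and ferrocyanide, 2 mM magnesium chloride, 0.02% NP-40 and 0.01% deoxycholate, at pH 7.4. Check from two hours onward.

Try a few sections first, and use an anti-beta-gal antibody if storage has killed the activity. Your white-centered slices may also restain if you haven't postfixed them.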